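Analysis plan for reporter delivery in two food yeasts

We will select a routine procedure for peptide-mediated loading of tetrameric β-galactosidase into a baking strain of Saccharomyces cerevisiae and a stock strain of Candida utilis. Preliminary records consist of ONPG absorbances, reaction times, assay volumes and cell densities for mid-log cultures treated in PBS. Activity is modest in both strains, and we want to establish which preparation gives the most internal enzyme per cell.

A hasty conclusion would blame the wall and recommend spheroplasts, yet Xfect delivers this enzyme comparably to intact cells of both species. We will therefore retain the wall and compare salt-free 10 mM MES, pH 6.0, against PBS, each at early log (OD600 below 1) and mid-log. Buffer will be the primary contrast.

The outcome will be OD420/(minutes × assay volume in mL × OD600) after surface trypsinization, judged against peptide-free controls and free enzyme in each buffer. We expect early-log MES to more than double activity in C. utilis, while any S. cerevisiae gain needs confirming.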